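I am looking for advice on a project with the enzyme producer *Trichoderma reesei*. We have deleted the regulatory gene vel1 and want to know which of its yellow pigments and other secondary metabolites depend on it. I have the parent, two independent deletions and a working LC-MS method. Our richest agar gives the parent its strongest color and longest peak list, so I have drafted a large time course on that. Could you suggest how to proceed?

Pilot the parent and a deletion side by side on contrasting media before committing to the time course. Use your rich agar, a leaner one and a defined minimal agar, with three plates per strain on each. Harvest at one age, extract equal plugs identically, and note growth and pH.

The most productive medium can disguise what a regulator does. *Aspergillus niger*, for instance, needs LaeA to make asperrubrol, atromentin and JBIR86 on Czapek yeast autolysate agar, yet manages without it on yeast extract sucrose agar. That may not carry over to your fungus or to vel1, which is why you need the pilot.

For each medium, count the compounds the parent reliably makes, then count those that decrease, increase or newly appear in the mutant. Select the medium that separates the strains best while keeping reasonable growth and coverage.

Confirm the differences with your second deletion, controlling pH if it diverges. Attach the medium to every conclusion, because a pigment that persists on rich agar may still require vel1 elsewhere.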